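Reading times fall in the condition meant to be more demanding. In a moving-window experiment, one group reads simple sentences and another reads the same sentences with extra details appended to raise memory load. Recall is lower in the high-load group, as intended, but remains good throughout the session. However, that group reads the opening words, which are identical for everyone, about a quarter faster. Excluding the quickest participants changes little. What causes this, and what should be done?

Most likely the cause is sentence length. In a moving window, longer sentences can speed even unchanged opening words by this much. Why is uncertain: seeing a long masked sentence ahead, readers may budget less time per word, hurry to limit forgetting, or save their effort for the end. Sustained recall argues against boredom. Extra button pressing may also speed them up through practice. Less likely, the groups differed from the outset.

Plot opening-word times by trial, including any shared practice. A gap during shared practice suggests baseline differences, while rapid divergence, with or without longer final pauses, suggests strategy. If the curves coincide when plotted against cumulative words read, suspect practice.

Next time, match sentence lengths and mix loads within participants. To test the preview explanation, present your current sentences centrally, word by word, to hide what is coming. Appended details can change the pace of earlier words without loading them, so put the load first, using a memory preload if necessary. Meanwhile, treat recall as your evidence of load, and report group timing differences in every region as confounded with length.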